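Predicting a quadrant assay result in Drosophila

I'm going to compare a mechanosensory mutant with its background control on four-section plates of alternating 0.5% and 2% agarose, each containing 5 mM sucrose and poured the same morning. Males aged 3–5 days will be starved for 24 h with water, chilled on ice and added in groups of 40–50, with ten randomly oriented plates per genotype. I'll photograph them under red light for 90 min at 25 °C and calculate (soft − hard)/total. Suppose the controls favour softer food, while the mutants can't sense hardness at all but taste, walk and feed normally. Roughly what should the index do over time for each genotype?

Agarose sets into an open, water-filled mesh. Raising it from 0.5% to 2% makes it much stiffer, and hungry flies sample the sections and linger where they prefer to feed.

Might the softer gel also taste sweeter, attracting even flies that cannot feel hardness? That would require the denser gel to hold back sucrose substantially. However, it is still about 98% water, agarose does not appreciably bind sucrose, and its pores are roughly a hundred times wider than the molecule. Diffusion is only slightly slower, so taste hairs meet essentially the same 5 mM solution on both surfaces.

Both genotypes should therefore start near zero as they recover from chilling and explore. The control index should climb over the first few tens of minutes and level off at a clearly positive value. For example, 75–80% of flies on soft food would give +0.5 to +0.6. The mutants should feed on both gels about equally, with individual plates fluctuating but their mean staying near zero throughout the 90 minutes.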